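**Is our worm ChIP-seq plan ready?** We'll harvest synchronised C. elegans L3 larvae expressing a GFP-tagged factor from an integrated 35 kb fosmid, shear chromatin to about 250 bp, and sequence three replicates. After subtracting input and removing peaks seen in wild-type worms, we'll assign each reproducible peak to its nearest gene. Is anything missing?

**Best answer:** You'll apply one threshold to regions that start with unequal amounts of material. Whenever sheer size or abundance lifts a score, the best-endowed cases can seem special. In fly intestinal stem cells, for instance, the death inhibitor DIAP1 can cause unexplained enlargement, and since larger cells have wavier edges, they can look deformed by an accompanying knockdown.

Your well-endowed region is the fosmid's source interval, which collects reads from every added copy wherever it integrated. Genes that merely share the clone with your factor could end up listed as targets.

Add a filter before gene assignment. With fly BACs, suspect calls can crowd the whole interval despite input and untagged controls, probably owing to copy number. The evidence is thin and isn't from worms, so count the calls in your 35 kb and in equal windows on either side. Withhold all those inside by default, and learn the motif from the others. Return individual peaks only with independent backing, such as a strong motif close to a distinct summit, and report the remainder as unresolved.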